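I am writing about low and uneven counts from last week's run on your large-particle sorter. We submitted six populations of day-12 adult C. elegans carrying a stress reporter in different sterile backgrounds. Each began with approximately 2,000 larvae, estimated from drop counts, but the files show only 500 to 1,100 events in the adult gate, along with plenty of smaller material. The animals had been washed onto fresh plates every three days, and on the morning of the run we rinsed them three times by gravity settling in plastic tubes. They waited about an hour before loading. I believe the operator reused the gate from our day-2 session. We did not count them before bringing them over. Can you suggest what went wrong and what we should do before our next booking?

Most likely, many worms were lost before loading, and the day-2 gate may have excluded others. Deaths, wall climbing and repeated washes add up: losing just 15% at each of five steps leaves about 900 of 2,000.

1. Regate the existing files first, plotting time of flight against extinction for each strain, since size and optical density change with age and genotype. A cluster outside the gate may be recoverable adults. The small material is probably bacterial clumps and carcass fragments, but check any remaining plates for larvae.

2. Rehearse the preparation on spare aged worms, counting before and after rinsing and inspecting the supernatant and tube walls. Worms stick to plastic, so use M9 with 0.01% Triton X-100, low-retention tubes and glass pipettes. Settle for longer if adults remain suspended.

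3. Count live animals at each transfer, because your backgrounds may differ in survival. If any are unmated females such as fog-2, vulval rupture can remove many of them. This varies between labs, so check those plates for gut protruding from the vulva before washing. Until you know the yields, start four to five times the number you need.

4. Rinse each sample just before loading and keep it gently mixed, since an hour in a pellet encourages clumping and can alter stress reporters.

At the next booking, set fresh gates and run 200 hand-counted day-12 adults first. Poor recovery would point to the instrument. Treat last week's fluorescence comparisons as provisional, since the losses may have been selective.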